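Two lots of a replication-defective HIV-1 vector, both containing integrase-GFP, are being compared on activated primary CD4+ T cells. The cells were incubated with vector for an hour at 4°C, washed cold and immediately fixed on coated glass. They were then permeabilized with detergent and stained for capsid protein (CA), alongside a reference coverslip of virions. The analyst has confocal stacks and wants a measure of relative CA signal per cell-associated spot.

Start with what produces the fluorescence. For similarly sized spots, mean intensity is approximately I = B + kaN, where B is background, k is the staining and detection gain, N is the amount of CA, and a is its accessibility to antibody.

Dividing by the average for identically stained reference virions cancels k:

R = (I − B) / mean(I_ref − B_ref) = (a / a_ref) × (N / mean N_ref).

Thus R tracks CA amount when accessibility matches. That condition fails for nuclear capsids, which CPSF6 covers, and in T cells it takes PF74 plus methanol to expose them. Here, though, the cells stayed at 4°C until fixation. Particles could bind but could not fuse or reach the nucleus. They remain whole virions like the reference, so a = a_ref and ordinary staining is sufficient.

Segment the GFP spots in three dimensions, subtract background, calculate R and compare the lots. Interpret R per spot, because neighboring virions can merge in a confocal image.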